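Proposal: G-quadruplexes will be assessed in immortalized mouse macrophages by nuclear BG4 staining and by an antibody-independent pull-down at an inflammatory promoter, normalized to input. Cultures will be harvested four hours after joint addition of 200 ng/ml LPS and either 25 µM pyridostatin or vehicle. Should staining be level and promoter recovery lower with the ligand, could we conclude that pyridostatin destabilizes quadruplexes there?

Review: Both methods measure final abundance against a reference that is itself stimulated. Abundance differs from stability, because it also reflects how often a structure gets the chance to form. If the treatments alter that, independent methods can mislead together.

Here, LPS given with or before pyridostatin can eliminate the BG4 increase, despite cytokine suppression under co-treatment. At a promoter, either agent alone can raise recovery while the pair returns it to baseline, although evidence for this is narrow. Transcriptional shutdown is a possible cause. Against your LPS reference, a stabilizer would then look like a destabilizer, so the conclusion would not follow.

Rest the stabilization claim on ligand alone versus vehicle in unstimulated cells, at 25 µM for four hours. Require higher mean nuclear BG4 in each of three independent experiments. Add those two conditions to the pull-down before interpreting any decrease.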